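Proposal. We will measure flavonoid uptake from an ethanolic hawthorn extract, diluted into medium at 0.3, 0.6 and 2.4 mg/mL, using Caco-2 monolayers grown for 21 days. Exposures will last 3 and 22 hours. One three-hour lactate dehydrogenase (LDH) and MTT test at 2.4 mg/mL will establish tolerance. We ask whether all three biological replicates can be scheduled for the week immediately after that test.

Review. The schedule depends on one heavily loaded condition being the worst case. For sparingly soluble substances it may be the mildest, since raising the amount can reduce what is available. Formulators see this when a gel film holding more drug releases less of it, probably because the drug precipitates before escaping.

If your extract behaves that way in medium, the test will pass while the two lower doses injure the cells. You would spend three batches of mature monolayers on uptake figures distorted by leakage.

Please put a fuller pilot ahead of the replicates. Ethanolic extracts can cause substantial LDH release at one quarter to one eighth of an apparently tolerated dose, probably owing to precipitation at the top, and three-hour MTT can miss the damage. Test seven twofold concentrations from 2.4 to about 0.04 mg/mL at both exposure times, because longer contact can lower the threshold. Check for absorbance lost on centrifuging each mixture without cells. Then schedule replicates only at doses below the first to exceed 10% release, and confirm LDH in the uptake wells themselves.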